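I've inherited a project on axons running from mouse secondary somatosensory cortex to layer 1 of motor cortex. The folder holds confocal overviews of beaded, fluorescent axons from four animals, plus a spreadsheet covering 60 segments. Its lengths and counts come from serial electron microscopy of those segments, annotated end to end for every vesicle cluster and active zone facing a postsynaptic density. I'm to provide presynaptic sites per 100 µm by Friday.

Those beaded axons make me ask what was counted. When the count is of swellings in a fluorescent fill, it can include bulges without synapses and leave out synapses between bulges. The size of those errors varies among labs and preparations, so I'd have to check them on our axons or give a sensitivity range.

Here, though, the counts come from electron microscopy along each entire segment. A bulge holding only a mitochondrion never earned an entry, and a synapse on a thin shaft did. The confocal pictures contribute nothing to the numbers. Ordinary count over length is the right calculation, and applying an optical correction would only distort it.

1. I'll confirm that lengths are in micrometres along the traced path, that each segment appears once, and that each has an animal identifier. Segments with no sites stay in, since their length belongs in the denominator.
2. For each mouse, I'll sum the presynaptic sites to get N and the lengths to get L, then calculate 100 × N / L.
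3. I'll show all four animal values and their mean, with the individual segments plotted behind them so that the spread is visible.
4. I'll estimate sampling uncertainty by resampling mice and then axons within mice. Segments from the same animal aren't independent, and with just four animals I'll describe the interval as approximate.
5. In the methods, I'll give the ultrastructural criteria, the total length examined and the number of sites, and say that annotation covered the full length of every segment.

Friday's figure can be labelled "presynaptic sites per 100 µm" for this projection in layer 1. The spreadsheet already holds what I need, so I'll start on the totals for each mouse.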